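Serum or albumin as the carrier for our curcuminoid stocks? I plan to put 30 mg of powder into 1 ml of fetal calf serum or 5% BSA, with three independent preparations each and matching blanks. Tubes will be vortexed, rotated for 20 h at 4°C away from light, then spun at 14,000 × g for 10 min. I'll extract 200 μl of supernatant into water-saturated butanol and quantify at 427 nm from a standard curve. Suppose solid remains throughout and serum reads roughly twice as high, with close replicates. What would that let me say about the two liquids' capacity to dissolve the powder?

Leftover solid shows that powder was available, but does not itself prove saturation, so the first question is whether serum merely dissolves it faster. For speed to explain the whole result, the BSA tubes would have to be at no more than about half their plateau after 20 hours. Cold slows dissolution, but 30 mg/ml is nominally about 80 mM, probably around a hundred times what dissolves. That provides a large, continuously mixed surface, and binding to protein is fast. Some late increase is possible, but a twofold shortfall confined to BSA is unlikely.

The next question is whether the assay treats both liquids alike. Blanks remove serum's own colour, although they cannot correct unequal recovery. Butanol in excess disrupts both albumin binding and lipoproteins, however, and curcuminoids partition strongly into it. Recovery from BSA would have to be half that from serum, whereas a modest difference is much more plausible.

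Calibration also assumes that the dissolved material resembles the standard. Curcuminoid powder contains curcumin and its two demethoxylated relatives, and each carrier may take up different proportions from such a large excess. All three absorb strongly near 427 nm, so the resulting error is roughly tens of percent at most, too little to produce a doubling. It does mean that the reading is a total, which may depend on the powder lot and the amount added.

The result would therefore support saying that this serum holds roughly twice as much total curcuminoid as 5% BSA, at 30 mg of powder per ml after 20 hours at 4°C. Since fetal calf serum typically has only about half as much albumin, other carriers such as lipoproteins, or differences in the albumin's binding state, probably contribute. Serum is the better choice for concentrated stocks made this way. A later time point would be needed to quote a formal equilibrium value, and HPLC to make a claim about curcumin itself.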